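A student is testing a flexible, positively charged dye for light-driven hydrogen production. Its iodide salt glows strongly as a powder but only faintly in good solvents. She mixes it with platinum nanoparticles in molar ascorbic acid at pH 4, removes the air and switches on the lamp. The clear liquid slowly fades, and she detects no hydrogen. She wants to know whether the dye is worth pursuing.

Question 1. Does this result rule out the dye?

No. It is probably dissolved, so molecular motion wastes its excitation. High ionic strength does not ensure aggregation, because the identity of the anion can matter more. Excess ascorbate probably displaces the dye's own iodide.

Question 2. What should she change?

She should titrate sodium iodide into the dye in that same donor solution, measure fluorescence quantum yield and confirm particles by microscopy. She should test activity where emission levels off, with about 25 mM as a first guess. Charge-diffuse iodide pairs with the headgroups and joins the aggregate, yet still allows platinum to make hydrogen. Chloride is much less effective. A vial given water instead of salt should remain inactive, and after filtration the activity should stay with the solid.

Question 3. Should she then grow better crystals by heating and slow cooling?

No. Annealing can cost roughly nine tenths of the activity, probably partly through lost surface area. That estimate rests on one dye family, so she can check it by heating half a batch.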